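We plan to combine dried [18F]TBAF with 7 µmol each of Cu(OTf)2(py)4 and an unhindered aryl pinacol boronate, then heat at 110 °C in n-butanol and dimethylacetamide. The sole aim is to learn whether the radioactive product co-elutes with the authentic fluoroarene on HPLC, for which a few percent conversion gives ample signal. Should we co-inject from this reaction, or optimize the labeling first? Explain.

Model answer: All the reactants enter together, and that can depress a yield when two of them benefit from meeting early. With this little boronate, conversion can be about half of what follows a five-minute stir of copper with fluoride alone, probably because that stir lets a copper–fluoride complex form.

For the loss to mislead, however, the conclusion must depend on how much product is made. This one depends on where the product elutes. A fluoroarene has the same retention time whether it holds 40% or 80% of the activity, and either is far more than the detector needs. Optimization would consume precursor without changing the answer.

Run the reaction as written, quench it, spike an aliquot with the standard, and compare the radioactivity and UV traces, allowing for the delay between detectors.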